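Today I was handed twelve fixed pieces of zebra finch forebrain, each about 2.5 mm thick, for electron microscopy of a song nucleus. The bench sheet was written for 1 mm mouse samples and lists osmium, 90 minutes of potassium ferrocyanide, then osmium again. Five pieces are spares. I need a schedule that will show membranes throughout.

Ninety minutes might leave a gradient, but I can't simply scale by thickness squared. Ferrocyanide can pull osmium out, outermost tissue first, and very long room-temperature soaks can destroy a block. Although 17–22 hours plus further osmium can suit 2 mm brain, safe limits vary between labs, and I have nothing validated for these pieces. I'll osmicate the spares right through, try 1.5, 6, 12, 18 and 24 hours, and hold later steps constant. I'll keep the shortest bath whose electron micrographs show good membranes at both rim and middle.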